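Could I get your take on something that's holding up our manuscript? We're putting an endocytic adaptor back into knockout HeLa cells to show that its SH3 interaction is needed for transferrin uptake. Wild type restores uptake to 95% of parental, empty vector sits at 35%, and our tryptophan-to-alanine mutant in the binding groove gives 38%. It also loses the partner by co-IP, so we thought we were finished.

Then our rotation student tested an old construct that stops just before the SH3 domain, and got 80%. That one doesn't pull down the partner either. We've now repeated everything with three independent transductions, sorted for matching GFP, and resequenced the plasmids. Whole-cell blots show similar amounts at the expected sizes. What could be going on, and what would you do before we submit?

I'd hold the submission, because the truncation suggests that the SH3 interaction is largely dispensable for uptake. Both constructs lose the partner, so that alone can't explain the point mutant's extra defect, and a mutated domain can do more harm than a missing one. Most likely, the tryptophan substitution destabilizes the domain, which then aggregates or mislocalizes the whole adaptor. That would explain the failed co-IP too, and whole-cell blots would miss it.

Compare all three proteins in detergent-soluble and pellet fractions, and image them with clathrin or AP-2, ideally by TIRF. If only the point mutant is insoluble or absent from pits, misfolding is the likely answer. If it reaches pits normally, it may be stalling them or locking the adaptor in an inhibited state that truncation relieves. Reduced uptake when you express it in parental cells would favor stalling. If the truncation also removes sequence beyond the SH3, add a construct lacking only that tail, since losing it could bypass normal regulation.

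Meanwhile, make one or two gentler mutants, such as a charge reversal in the RT loop, and confirm that the isolated domains fold by thermal shift and lose binding. Test them beside the truncation at endogenous expression, using 2, 5 and 10 minute uptake, since overexpression or a late endpoint can conceal a real defect. Also check whether the partner still reaches pits with the truncation, as co-IP can miss indirect recruitment. If another motif in the adaptor could cover for the SH3, mutate it in both the full-length and truncated proteins. A larger drop in the truncation would suggest redundancy.

If the folded mutants also give about 80%, report a modest contribution from the interaction. If they and the truncation fail at endogenous levels, your claim survives. Include the truncation either way.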